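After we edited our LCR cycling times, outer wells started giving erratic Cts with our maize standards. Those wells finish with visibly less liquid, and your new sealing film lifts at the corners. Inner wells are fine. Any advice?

The outer wells are evaporating through the lifting seal, and longer hot holds may have made it worse. Go back to the previous film, or use optical caps or a heat seal. Press adhesive film onto a dry plate with an applicator, especially around the edges, and check that the lid is clamping properly at about 105 °C.

To find the culprit, run a water plate with each film on the edited program, weighing before and after. If only the new film leaks, drop it. If both do, restore the old times and have the lid checked.

Until then, use the inner wells. Rerun any maize samples that were in outer wells or relied on standards there, and wipe down the cycler, since escaped product can seed later reactions.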